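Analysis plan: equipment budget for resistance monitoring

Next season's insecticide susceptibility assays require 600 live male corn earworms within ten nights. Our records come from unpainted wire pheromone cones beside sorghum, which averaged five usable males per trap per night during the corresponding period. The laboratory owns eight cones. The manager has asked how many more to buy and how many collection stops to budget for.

Direct extrapolation gives twelve traps, but it builds in the weak performance of gray wire. Males apparently find traps partly by their brightness against the crop, so we will estimate the yield of brightened traps before ordering.

1. During an earlier flight, four cones and their collectors will receive separate white cheesecloth wraps, with all passages left open.
2. Each will be paired with an unwrapped cone carrying the same lure. Positions will alternate nightly.
3. We will tabulate raw catches, shares of each pair's nightly total, and survival.
4. The gain, G, will equal usable males from wrapped traps divided by usable males from unwrapped traps.
5. The number of wrapped traps required will be 600 / (10 × 5 × G), rounded up.

Our eight traps would suffice if G reaches 1.5. The improvement can range from under half again to severalfold for unknown reasons, so purchasing and route length will follow the low end of our own estimate. We will also allow a reserve, because flights vary and isolated traps may not show the advantage measured between neighbors.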